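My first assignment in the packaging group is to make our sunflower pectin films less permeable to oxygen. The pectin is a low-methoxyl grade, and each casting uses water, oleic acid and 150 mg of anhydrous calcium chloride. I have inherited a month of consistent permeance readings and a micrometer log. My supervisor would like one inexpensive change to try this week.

I will start with the anion. Chloride takes the solution to roughly pH 3.5, where half of pectin's acid groups are uncharged, so simply adding more is unlikely to help. Propionate should lift it to about 4.8 and slow oxygen transport, probably by opening more sites to calcium. Matching the moles means weighing 150 × 1.68 = 252 mg of anhydrous calcium propionate instead. Other groups' findings conflict, so I will cast both versions in replicate and compare permeance times thickness at our intended humidity before recommending the switch.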